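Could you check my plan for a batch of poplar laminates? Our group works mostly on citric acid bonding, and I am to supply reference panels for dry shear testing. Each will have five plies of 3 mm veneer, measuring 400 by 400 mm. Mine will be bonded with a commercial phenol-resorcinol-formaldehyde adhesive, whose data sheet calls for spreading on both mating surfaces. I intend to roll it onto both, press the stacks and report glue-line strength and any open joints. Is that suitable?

Yes, spread both surfaces as you intend. The trouble with coating two faces arises when poplar is hot-pressed with citric acid as its only binder. There, a treated face bonds well to a bare one, but two equally treated faces delaminate severely, a finding that rests on a brief observation. Your joints will contain a resorcinol resin made for double spreading. Whether the acid joint fails because of placement or quantity, neither explanation gives you a reason to depart from that resin's instructions.

1. Condition the veneers to the moisture content the manufacturer specifies, and make sure their surfaces are clean.
2. Mix resin and hardener in the stated ratio, with the required gloves and ventilation, and note the time so that you stay within the pot life.
3. Check whether the listed spread rate is per surface or per joint. Multiply it by your sheet area of 0.16 m² to get the mass needed. If the rate is per joint, share that mass between the two surfaces.
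4. Coat both sides of the three inner plies and the inward side of each outer ply. Weigh the sheets before and after rolling to confirm the spread.
5. Assemble them with the grain parallel, observing the open and closed assembly times.
6. Use the pressure, temperature and pressing time given for the resin. Your colleagues' schedule for citric acid is harsher than usual for laminated veneer lumber, and you have no need to copy it.
7. Allow the full cure, condition the panels, inspect the cut edges and test dry glue-line shear. Record density too, since differently pressed panels may be compacted to different degrees.

If a joint opens, make the ordinary checks on mixing, moisture, spread and assembly time. Go ahead with adhesive on both mating surfaces.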